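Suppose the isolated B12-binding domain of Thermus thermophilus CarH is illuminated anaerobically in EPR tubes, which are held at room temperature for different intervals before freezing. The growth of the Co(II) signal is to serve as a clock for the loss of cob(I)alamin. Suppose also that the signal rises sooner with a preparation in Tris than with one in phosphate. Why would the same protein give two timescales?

Co(I) is EPR-silent, and each conversion adds one Co(II). The surviving fraction is therefore 1 − [S(t) − S(0)]/[S(final) − S(0)], where S is the integrated signal.

That fraction reflects the whole waiting period in solution, and this domain loses Co(I) faster in Tris, where wild-type conversion takes roughly an hour. Tris might react with Co(I), or phosphate might stabilise it; neither explanation has been tested.

Thus even a smooth curve measures protein and buffer together. Compare buffers before crediting the protein or trace oxygen, and exchange thoroughly into phosphate before illumination to prolong Co(I).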